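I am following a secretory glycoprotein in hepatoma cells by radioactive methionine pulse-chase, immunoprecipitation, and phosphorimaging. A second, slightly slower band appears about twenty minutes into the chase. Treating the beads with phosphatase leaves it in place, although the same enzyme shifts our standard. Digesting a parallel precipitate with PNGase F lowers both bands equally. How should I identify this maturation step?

Begin by giving one late precipitate both enzymes. Your results still allow phosphorylation, since its effect can emerge only after deglycosylation. On the beads, folding or glycans could protect the phosphate, or glycans could hide the shift. Your standard tests neither possibility.

Elute by heating in SDS, add excess nonionic detergent, and divide the eluate into mock, PNGase F, phosphatase, and combined reactions. Deglycosylate first, then supply phosphatase and its cofactors. Match all buffers and incubation times, using protease inhibitors but no phosphatase inhibitors.

Image the reactions on one gel and ask whether phosphatase closes the gap left by PNGase F. If it does, and the remaining band contains about the counts of the original two, the step is probably phosphorylation. Check that inactivated phosphatase leaves two bands, then extend that comparison across the chase. If complete digestion leaves the gap, investigate O-glycosylation next, although resistant phosphate is still possible.

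Support for this behavior is slim and comes from immunoblots, so verify the assignment with a Phos-tag gel of deglycosylated precipitate.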